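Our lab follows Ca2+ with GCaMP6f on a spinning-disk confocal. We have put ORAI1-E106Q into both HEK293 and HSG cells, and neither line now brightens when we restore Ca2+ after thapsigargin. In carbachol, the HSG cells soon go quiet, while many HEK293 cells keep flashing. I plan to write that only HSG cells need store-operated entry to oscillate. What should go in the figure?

The essential panel is a zero-entry carbachol recording for each line. GCaMP, like Fura-2, reports cytosolic Ca2+ and can miss a small influx that stores promptly take up. Two flat add-backs therefore do not show that both lines are completely blocked, and your HEK293 cells may be running on what remains.

Titrate carbachol separately for each line until most controls oscillate. In 2 mM Ca2+, image control cells, E106Q cells at comparable expression, and control cells in 5 µM Gd3+. Include ORAI triple-knockout HEK293 cells if you have them. Then add 5 µM Gd3+ to the flashing E106Q cells, with a vehicle addition for comparison.

For each dish, plot the oscillating, plateau and nonresponding fractions, plus frequency among oscillators. Where responses fade, repeat in 1 mM Gd3+ to block both entry and extrusion. Recovery indicates working release and reuptake.

If low Gd3+ stops the flashing, write that both lines probably need entry and that E106Q inhibits their oscillations unequally. Describe the residual influx as an inference, because this test does not measure it directly.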